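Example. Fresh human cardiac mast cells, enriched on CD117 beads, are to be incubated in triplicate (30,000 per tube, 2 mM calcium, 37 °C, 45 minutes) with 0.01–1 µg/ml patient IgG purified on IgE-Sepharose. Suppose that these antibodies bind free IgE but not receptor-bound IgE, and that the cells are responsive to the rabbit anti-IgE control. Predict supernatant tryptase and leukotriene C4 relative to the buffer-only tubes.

Let's start with the trigger. Anti-IgE activates mast cells by bridging IgE molecules held on FcεRI. The rabbit antibody can do that, but the patient antibodies cannot see IgE once it is on the receptor.

We can put rough numbers on the tube. Our IgG range is about 0.07 to 7 nM, or up to 2 pmol in an assumed 0.3 ml. With roughly 100,000 receptors per cell, 30,000 cells carry about 5 fmol. At the top dose we have a several-hundredfold excess of antibody, so supply is not limiting. Tryptase release takes minutes and leukotriene C4 production is largely complete within half an hour, so 45 minutes is also ample.

Could the antibody capture IgE as it comes off? With a dissociation half-life of roughly a day or longer, we free about 2% or less during the incubation, giving under a picomolar in solution. That is very little material for complexes, and an antibody that masks the receptor-binding site would also prevent that IgE from rebinding.

Could the IgG itself trigger release, perhaps as aggregates formed during elution? Monomeric IgG does not cross-link receptors, and resting human mast cells generally have little high-affinity FcγRI. Low-affinity IgG receptors have dissociation constants of roughly a micromolar, over a hundred times our top concentration. Aggregates bind more avidly, but even 10% aggregation gives only 0.1 µg/ml, against the several to tens of micrograms per millilitre usually needed for stimulation. We would not expect an appreciable response by that route.

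So we predict that tryptase and leukotriene C4 will both stay at about buffer-only levels across 0.01–1 µg/ml, with no dose response, while rabbit anti-IgE raises both. These autoantibodies bind IgE but should not activate the cells.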